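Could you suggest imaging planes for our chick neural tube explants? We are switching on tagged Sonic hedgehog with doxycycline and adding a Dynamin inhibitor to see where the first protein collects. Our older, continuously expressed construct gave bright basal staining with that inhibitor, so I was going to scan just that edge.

Scan the whole thickness. Your basal staining may reflect relocated old protein or a larger dose. In blocked fly wing discs, constitutive Hedgehog builds up basally, but Hedgehog induced with the block forms apically biased puncta without that buildup.

Have the inhibitor acting as expression begins. Collect stacks every 0.5 µm from lumen to basal surface, then choose planes from orthogonal views. Run uninduced, inhibitor-free and continuously expressing explants alongside. Chick tissue may differ from fly, and that comparison will tell you. If continuous basal staining appears, check for expression before doxycycline.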